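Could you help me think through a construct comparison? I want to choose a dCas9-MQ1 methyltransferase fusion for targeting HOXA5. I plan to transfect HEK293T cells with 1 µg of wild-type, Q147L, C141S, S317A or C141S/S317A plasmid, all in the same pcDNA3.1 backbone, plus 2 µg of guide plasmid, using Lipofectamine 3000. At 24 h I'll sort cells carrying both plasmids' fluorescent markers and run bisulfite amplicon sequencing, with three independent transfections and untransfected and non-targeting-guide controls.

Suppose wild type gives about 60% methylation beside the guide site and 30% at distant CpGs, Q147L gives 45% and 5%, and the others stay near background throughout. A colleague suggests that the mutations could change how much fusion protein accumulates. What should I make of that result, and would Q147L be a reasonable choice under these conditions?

Your colleague is right that point mutations can alter protein accumulation. Lower abundance could contribute to Q147L's reduced background, and the three apparently inactive variants could be poorly expressed, catalytically impaired or both. That would matter if you wanted to claim that Q147L is intrinsically more specific, or explain why the others fail.

You are choosing a plasmid, however, and the amount of protein it produces is part of its performance. With the same backbone, DNA dose, sorting and timing, your comparison already includes that effect. A western blot might help explain the ranking, but it would not change the methylation each construct delivers.

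Q147L retains three quarters of wild-type methylation beside the guide site while giving one sixth as much at distant CpGs. The ratio of local to distant methylation therefore improves from 2:1 to 9:1. The other mutants offer no useful activity at this dose and time.

Q147L is a reasonable choice, and the best of the five for targeted HOXA5 methylation under these conditions.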